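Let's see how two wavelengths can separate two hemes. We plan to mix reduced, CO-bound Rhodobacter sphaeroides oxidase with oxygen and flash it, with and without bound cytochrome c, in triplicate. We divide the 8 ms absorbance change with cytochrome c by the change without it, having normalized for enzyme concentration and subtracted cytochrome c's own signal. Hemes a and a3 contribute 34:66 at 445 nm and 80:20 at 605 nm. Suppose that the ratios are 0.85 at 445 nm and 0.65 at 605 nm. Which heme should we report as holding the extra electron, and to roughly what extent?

A heme that holds the extra electron at 8 ms no longer contributes to the oxidation signal, so we work with the missing amplitude: 0.15 at 445 nm and 0.35 at 605 nm. Calling the additional reduced fractions of hemes a and a3 x and y, we have 0.34x + 0.66y = 0.15 and 0.80x + 0.20y = 0.35. Solving gives x ≈ 0.44 and y ≈ 0.

Could modest errors in the ratios reverse that assignment? The two wavelengths weight the hemes very differently, so an error of 0.02 in each ratio moves either fraction by only about 0.05 at most. An electron on heme a3 would make the loss at 445 nm more than three times that at 605 nm, whereas we see less than half. We cannot exclude a few percent on heme a3, but the assignment is secure.

We report that the extra electron resides on heme a in roughly 44% of the enzyme, with no detectable additional reduction of heme a3.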